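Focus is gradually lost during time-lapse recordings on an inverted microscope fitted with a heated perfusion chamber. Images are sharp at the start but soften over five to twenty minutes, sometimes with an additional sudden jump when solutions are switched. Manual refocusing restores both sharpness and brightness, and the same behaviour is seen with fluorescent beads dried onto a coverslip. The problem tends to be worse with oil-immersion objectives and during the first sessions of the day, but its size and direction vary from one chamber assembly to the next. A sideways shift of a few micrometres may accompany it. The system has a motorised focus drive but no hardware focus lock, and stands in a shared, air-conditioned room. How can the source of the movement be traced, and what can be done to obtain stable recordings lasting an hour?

The likeliest cause is thermal drift, with the coverslip flexing when solutions switch. Immersion oil conducts heat into the cooler objective, which explains the bad mornings, while variation between assemblies points to uneven seating.

Using the beads, take a small z-stack every minute and log the best focal position and temperature. Start with heating and flow off, then add heating, flow and switching between identical solutions in turn.

- Drift that appears with heating and then settles is thermal expansion. Warm the system for one to two hours, fit an objective heater, and allow ten minutes after mounting.
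- Jumps on switching indicate pressure changes. Match reservoir heights and flow rates, around 1 to 2 mL/min, clear bubbles and keep suction steady. An inline heater evens out solution temperatures.
- Creep or sideways movement that changes after reassembly implicates the mounting. Replace worn gaskets, tighten evenly, clamp the chamber and secure the tubing with some slack.
- Oscillation that follows room temperature comes from the air conditioning. Deflect the vent or enclose the microscope.

Confirm the fixes with an hour of bead imaging. For residual drift, run software autofocus every minute or so in transmitted light, or collect short z-stacks, and register sideways shifts afterwards. If resolution allows, a dry objective is much more forgiving.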